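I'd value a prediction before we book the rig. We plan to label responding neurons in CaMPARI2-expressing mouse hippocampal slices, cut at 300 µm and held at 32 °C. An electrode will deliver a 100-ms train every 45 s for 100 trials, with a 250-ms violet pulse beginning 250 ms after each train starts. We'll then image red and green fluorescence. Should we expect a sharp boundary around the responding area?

Your schedule treats the moments just after stimulation as the best time to capture its effect. That assumes the signal jumps to a maximum and then only fades. When a sensor needs time to respond, its signal may still be climbing, and a snapshot on that slope is both small and sensitive to slight differences in speed.

Here the snapshot is the violet pulse, and the climbing quantity would be the amount of convertible CaMPARI2. You might get a faint patch whose edge shifts between slices, and conclude that the train recruits fewer neurons than it does.

For brief escape responses in zebrafish, light starting 500-750 ms after the stimulus can give stronger, steadier labeling than light at 250 ms. Gradual calcium accumulation and a slow change in the protein are probably responsible. Similar delays occur in slices, but not every lab finds the same thing, and the fish values can't fix the optimum for your preparation.

So I suspect your boundary will be poorer than it could be. Check by assigning separate slices to onsets of 250, 500, 750 and 1,000 ms at equal light doses. Score a target area chosen in advance against controls whose pulses end as the train begins, and use whichever delay labels it strongly and reproducibly.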